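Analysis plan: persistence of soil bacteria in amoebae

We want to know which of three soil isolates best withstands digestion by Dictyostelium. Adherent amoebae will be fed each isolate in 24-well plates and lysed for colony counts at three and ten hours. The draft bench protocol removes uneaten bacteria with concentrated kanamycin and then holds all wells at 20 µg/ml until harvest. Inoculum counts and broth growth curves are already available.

Cells that drink their medium also take in any antibiotic dissolved in it, so colony counts can reflect drug action as well as digestion. Over seven hours, even a concentration that barely kills in medium may deplete intracellular bacteria. The most sensitive isolate stands to lose the most, so identical treatment could produce a false ranking. We will therefore amend the draft to use antibiotic-free medium after a short kill.

1. We will measure killing over time for each isolate in the assay medium and select the lowest dose that eliminates all three within one to two hours.
2. Amoebae will receive about one bacterium per cell for one hour, followed by three washes and two hours at the selected dose.
3. Each well will be washed three times with 1 ml of drug-free medium at culture temperature. Baseline wells will then be lysed and plated.
4. The remaining wells will receive 500 µl of medium without any antibiotic, including routine penicillin and streptomycin.
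5. Supernatants will be plated after washing, at intermediate times, and immediately before harvest.
6. At ten hours, we will inspect the cell layer, wash, lyse, and count colony-forming units (CFU).

Percentage uptake will be 100 × baseline CFU / inoculum CFU. The primary outcome, survival, will be final CFU / baseline CFU.

We will accept a run only if supernatant CFU per well stay small relative to lysate CFU. Substantial regrowth in the pilot will prompt a better kill and washes, periodic medium changes, or an earlier endpoint. Should continuous antibiotic prove unavoidable, we will run the lowest effective dose beside drug-free wells and distrust differences that occur only with drug and follow sensitivity.

The evidence behind this precaution comes from macrophages and supplies no safe dose or correction factor. Paired pilot wells with and without continued kanamycin will show how much it matters in amoebae.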